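To detect peptide release from worm neurons, researchers tag the peptide and watch scavenger cells collect it. Yet stimulated neurons can dim while the scavengers stay unchanged, probably because other neurons supply peptide constantly and the scavengers destroy it. Any reading that balances gains against losses can miss a real event.

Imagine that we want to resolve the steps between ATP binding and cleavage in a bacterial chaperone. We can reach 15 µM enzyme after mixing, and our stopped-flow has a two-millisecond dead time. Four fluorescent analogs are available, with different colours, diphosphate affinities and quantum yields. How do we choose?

We too will be reading a balance, whose terms may cancel. A conformational change can add fluorescence, as secretion does, while product release removes it, as degradation does. For this chaperone that's only a suspicion, but it could cost us a step in the mechanism.

We have no separate neuron to look at, so we must limit the loss. Measure each diphosphate's Kd, and pick a fast-binding, cleavable analog with a value well under 15 µM. About 1.5 µM keeps nine-tenths bound. Use at most 3 µM nucleotide. If a slow rise keeps pace with cleavage, you still don't know their order. Try ATPγS carrying that dye, and confirm that it is barely hydrolysed. A change preceding cleavage should still appear.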